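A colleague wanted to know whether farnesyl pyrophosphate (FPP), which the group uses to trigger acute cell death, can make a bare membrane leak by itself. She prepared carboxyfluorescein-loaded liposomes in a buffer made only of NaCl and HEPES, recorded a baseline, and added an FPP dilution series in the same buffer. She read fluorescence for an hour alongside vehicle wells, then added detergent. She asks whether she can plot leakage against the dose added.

These traces arise because concentrated dye inside a liposome quenches itself and brightens when it escapes. The rise reports leakage caused by whatever FPP is available to the membrane, so a review should ask whether anything removes the lipid first.

In cell death assays, calcium may do so. Killing requires it, yet FPP can precipitate in buffers that contain it. That is the reason to give cells FPP in saline for about 10 minutes and only then add CaCl₂ to 2 mM.

Her buffer contains only NaCl and HEPES. There is no calcium to precipitate the lipid, and her question about FPP alone calls for none later. Adding it directly and reading immediately was correct.

She can calculate percent leakage as 100 × (F − F₀)/(Fmax − F₀), where F is the reading, F₀ the baseline and Fmax the signal after detergent. She should subtract vehicle leakage and plot the result at a fixed time against added FPP. The curve will describe these liposomes in this buffer.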